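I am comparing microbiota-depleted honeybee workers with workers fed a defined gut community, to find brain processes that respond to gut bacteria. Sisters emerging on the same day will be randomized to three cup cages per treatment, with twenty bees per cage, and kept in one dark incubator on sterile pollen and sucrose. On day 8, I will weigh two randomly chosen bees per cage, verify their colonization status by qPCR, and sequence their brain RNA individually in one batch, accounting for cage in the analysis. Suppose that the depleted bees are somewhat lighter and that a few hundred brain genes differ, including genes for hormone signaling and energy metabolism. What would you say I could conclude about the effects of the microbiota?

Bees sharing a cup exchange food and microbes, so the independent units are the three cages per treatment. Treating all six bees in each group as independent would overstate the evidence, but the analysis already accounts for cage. Even so, six bees per treatment can differ by chance in any large individual trait. Equal age and a shared incubator appear to leave little room for one, and only experimental evidence, so far limited, indicates otherwise. By day 8 they tend to separate into nurse-like and forager-like states, even in darkness. Forager-like bees are lighter, and state can involve roughly ten times as many brain genes as microbiota treatment does. A few extra forager-like bees in the depleted sample could therefore produce both findings, and neither qPCR nor a cage term identifies them.

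The differences could not yet be attributed to the microbiota. More bees should be collected from each cage and classified by cuticular hydrocarbons, supported by hypopharyngeal gland size, before brains are chosen in matched states. The larger collection should also be used to test whether treatment shifts state proportions, in which case random sampling with both adjusted and unadjusted results is more appropriate. Chance imbalance is a credible explanation, although a real bacterial effect remains possible.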